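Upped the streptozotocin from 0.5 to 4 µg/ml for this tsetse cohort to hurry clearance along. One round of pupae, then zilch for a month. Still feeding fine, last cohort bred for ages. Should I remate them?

No, remating is very unlikely to help. Those pupae show that they mated, and tsetse store sperm for life. The eightfold dose increase is the likely culprit, in one of two ways:

- Ovarian damage is much the likeliest. At 2.5 µg/ml or more, streptozotocin can shrivel the ovaries and stop breeding after one larva, apparently by direct toxicity, since Wigglesworthia stays normal. I wouldn't count on recovery.
- Much less likely at this dose is depletion of Wigglesworthia, which supplies vitamins needed for breeding. Yeast extract in the blood can partly compensate if titres prove low.

Switch to plain blood now and dissect five to ten, alongside untreated females if you have them. Check ovaries and spermathecae, and run Wigglesworthia qPCR on the bacteriomes, since appearance can mislead. Shrunken ovaries with normal titres suggest toxicity, while low titres and aborted larvae suggest symbiont loss. Only empty spermathecae would justify adding males.

I'd start a replacement cohort at 0.5 µg/ml now, making the drug up fresh for each feed, and retire this one if there are no pregnancies after three weeks off treatment. Medicate every meal and judge clearance in the offspring. Only if they stay infected, try 1 µg/ml in one side cage and follow it through three larval cycles.

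Hang on to the offspring from that first round. If they prove fertile and Sodalis-free, breeding them on plain blood is your quickest route to a clean line.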